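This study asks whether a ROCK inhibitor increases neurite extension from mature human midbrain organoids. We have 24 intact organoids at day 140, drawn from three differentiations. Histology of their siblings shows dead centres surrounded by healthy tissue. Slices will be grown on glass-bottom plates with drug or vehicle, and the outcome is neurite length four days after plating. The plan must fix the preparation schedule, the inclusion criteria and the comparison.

An outgrowth measurement exists only for a slice that attaches, and slices that have floated for days can fail to attach. We will therefore cut and plate each batch in a single session. Stockpiling slices would reduce necrosis but could leave nothing to measure, whereas a dead centre usually falls away from a usable rim.

1. Organoids will remain whole until plating day, and smaller ones will be preferred. Any viral label will be applied to whole organoids 48 hours beforehand.
2. Plates will receive 0.1 mg/mL poly-D-lysine overnight and be rinsed and dried. On the day, they will receive equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV for one hour at 37°C, followed by a saline rinse.
3. Tissue will be embedded in 3% low-melt agarose and cut at 250 µm in ice-cold buffered saline.
4. Incubator recovery will be limited to 1–3 hours, with cutting and plating times logged.
5. Every slice with a healthy rim will be eligible, whether or not it has a hole. Slices from each organoid will be randomised between treatments, placed with a wide-bore tip and gently covered with medium.
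6. Attachment will be scored at the medium change on day two. On day four, cultures will be stained for neuronal and astrocytic markers so that glial processes can be excluded.
7. Neurite length will be averaged by organoid and treatment, and drug will be compared with vehicle within organoids. Results will also be shown by differentiation. Detached slices will be reported separately for each arm.

If many slices lift, we will examine the logged delays before altering the coating. Support for this timing is qualitative, with no established cutoff, so the first batch will confirm attachment for midbrain tissue. Any longer hold will first require a comparison of same-day and delayed slices from one batch.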